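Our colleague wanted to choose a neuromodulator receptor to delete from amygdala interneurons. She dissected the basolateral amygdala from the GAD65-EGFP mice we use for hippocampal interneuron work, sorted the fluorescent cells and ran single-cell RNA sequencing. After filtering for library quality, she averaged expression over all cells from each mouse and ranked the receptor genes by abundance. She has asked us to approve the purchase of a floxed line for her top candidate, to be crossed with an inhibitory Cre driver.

The order should wait until the ranking has been redone on cells identified by their transcripts. Her average assumes that fluorescence means GABAergic identity. That is reasonable for this line in hippocampus and cortex, but in the basolateral amygdala roughly one green cell in three seems to be a principal neuron. Her top receptor could be expressed mostly in those cells, in which case months of breeding would delete it from neurons that hardly make it.

The essential repair uses data she already has. She should call cells glutamatergic if they express Slc17a7, and GABAergic if they express Gad1, Gad2 and Slc32a1, judging the markers together. Cells with weak or conflicting evidence belong in an unresolved group. A large excitatory cluster should not be written off as carryover. Those neurons are themselves fluorescent, so a cleaner sort would still collect them.

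Next, she should check the reporter in amygdala sections from several mice, staining for CaMKII alongside interneuron markers and ideally adding Slc17a7 and Gad1 in situ hybridization. Dividing the number of green cells with the excitatory marker by the number examined gives her own fraction, p. This is worth doing because the expected third depends on one antibody and little tissue, and the cause of the expression is unknown.

She should then compare p with the glutamatergic share of her libraries. Dissociation and gating will move that share, but a value near zero would suggest faulty annotation or selective recovery.

Finally, she should rank receptors within confirmed interneurons, show the other two groups separately, and test whether including unresolved cells changes the leading candidates. If she needs another N interneurons, she should profile at least N/(1 − p) more green cells, or about 1.5N pending histology. We can approve the purchase if her candidate still ranks highly in the confirmed inhibitory population.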